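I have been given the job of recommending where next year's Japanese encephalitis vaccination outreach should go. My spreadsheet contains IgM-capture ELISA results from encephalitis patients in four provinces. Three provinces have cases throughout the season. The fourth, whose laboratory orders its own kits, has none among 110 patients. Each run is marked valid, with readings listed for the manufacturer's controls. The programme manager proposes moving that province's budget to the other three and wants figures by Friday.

The budget transfer rests on that zero, so I first need evidence that the fourth laboratory could detect a case. A valid run may not supply it. If the positive and cutoff controls are surrogates such as biotinylated IgM, they bind the enzyme conjugate without needing antigen or detection antibody. One defective shipment could then erase a province's cases while every run passed.

I will request the lot numbers and ask whether an independently confirmed Japanese encephalitis IgM serum read positive in each run. Where it did, I can use the negatives. Where nothing tested the full reaction, I will mark them unverified and have the stored specimens rerun beside a dependable weak positive and a negative serum. If that positive fails, the specimens need a working lot or the reference laboratory.

I cannot repair this statistically. Leaving false positives aside, the observed proportion is the true proportion multiplied by sensitivity, and sensitivity here might be zero. Unless verification arrives by Friday, I will list the province's burden as undetermined and recommend deferring the transfer.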